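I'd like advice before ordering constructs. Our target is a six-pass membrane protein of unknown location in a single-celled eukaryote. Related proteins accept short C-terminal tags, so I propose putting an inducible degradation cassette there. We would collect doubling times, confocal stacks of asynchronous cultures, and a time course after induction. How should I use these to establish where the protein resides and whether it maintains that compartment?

Above all, image the uninduced degron line next to a separate knock-in bearing just a short epitope. Sort your asynchronous cells by stage and compare like with like, or a normal stage difference could pass for a tag effect. Include a marker of the expected compartment, and expose some fields long enough to show a weak pool.

Doubling times and a tolerant C terminus cannot replace this comparison. In Toxoplasma, one putative transporter reaches its destination with a small C-terminal tag, yet gathers transiently by the nucleus with a degron there, while growth stays normal. The reason is unknown, as is how widely this applies.

Your time course needs its own support. The uninduced cells should look and grow normally, the protein should disappear efficiently, a degron-free copy should rescue, and an unrelated knockdown method should reproduce the defect.

Should the two lines disagree, check another tag position if doubt lingers. Meanwhile, adopt the short-epitope location as provisional and run the time course in the validated degron line.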